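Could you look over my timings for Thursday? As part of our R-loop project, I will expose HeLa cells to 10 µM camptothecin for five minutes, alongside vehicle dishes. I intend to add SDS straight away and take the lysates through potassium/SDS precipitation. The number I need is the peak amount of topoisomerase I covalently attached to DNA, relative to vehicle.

Your timings are right. A PBS wash and 15 drug-free minutes would be called for if these lysates were going into DRIP, where immediate lysis after such a pulse hides or weakens hybrid gains at selected loci. You, however, are measuring the cleavage complexes themselves. They reverse once camptothecin is removed, so waiting would erase the peak you want.

Have the buffer ready, and stagger the dishes so that each gets exactly five minutes. Lyse treated and vehicle cells the moment their exposure ends, and proceed to the precipitation.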